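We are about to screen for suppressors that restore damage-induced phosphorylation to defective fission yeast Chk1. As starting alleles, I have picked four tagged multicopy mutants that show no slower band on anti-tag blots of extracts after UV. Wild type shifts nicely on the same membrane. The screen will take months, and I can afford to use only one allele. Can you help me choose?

First find out which alleles actually lack the modification you hope to restore. Little Chk1 shifts under multicopy expression, and any of your four could retain phosphorylation below the level that makes wild type visible. You might spend months trying to restore something that was never lost.

Prepare extracts with phosphatase inhibitors from untreated and UV-treated (100 J/m²) cultures of the candidates, plus wild type, S345A and empty vector. Pull down the tagged protein from 10 mg of each. Split the eluates between two 8% gels, probing one blot for phospho-S345 and the other for the tag.

Set aside any allele with a reproducible induced signal, no matter how slight. Shortlist those with no signal despite wild-type-like recovery, as long as wild type responds and the negative controls show nothing. Poorly recovered alleles need another attempt. Even your shortlist establishes only that S345 phosphorylation is undetectable, and the assay's miss rate has not been measured.

Then test UV survival, and favor a shortlisted allele that is sensitive. Normal survival should make you suspect overlooked phosphorylation. If you will screen an integrated copy, retest it in that form.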